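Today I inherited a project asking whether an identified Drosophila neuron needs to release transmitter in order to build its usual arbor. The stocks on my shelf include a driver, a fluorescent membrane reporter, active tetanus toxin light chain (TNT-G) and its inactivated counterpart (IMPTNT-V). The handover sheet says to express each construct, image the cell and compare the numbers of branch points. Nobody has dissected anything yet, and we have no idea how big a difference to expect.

What would I conclude if the two groups came out alike? Perhaps neither construct did anything, or perhaps both did. IMPTNT-V is not guaranteed to be inert, since it can perturb branching mildly and might retain some toxin function. A huge effect would show up regardless, but I cannot count on one.

So the design needs a third arm, with the driver and reporter and nothing else. That arm tells me what the usual arbor is, while IMPTNT-V still accounts for making an extra protein. All three must share a genetic background. If time gets tight, I will give up a region before I give up an arm.

For tracing, I need one cell labelled on its own if its mirror partner crosses into the same territory. I will score input and output branches independently, because a bushier dendrite and a sparser terminal could add up to an ordinary total.

Each region then gives me three averages: R from the plain reporter, I from the inactivated line and T from the active one. I will write down all three contrasts with confidence intervals. T − R says how far the toxin moves branching altogether, I − R says how far the control moves it, and T − I says how much further the active form goes. The handover sheet's comparison is just the first minus the second.

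I will read I − R before anything else. A nonsignificant result is not enough, as the interval has to rule out a meaningful shift. Finding I partway toward T would mean that T − I may shortchange the effect. Finding them shifted together would leave both residual activity and nonspecific causes open. Either way, I should check that brighter labelling is not simply revealing more twigs.

Any claim about neural activity will wait for a Kir2.1 experiment, because the toxin could stunt axons through its effect on vesicle traffic.

The doubt about IMPTNT-V rests on little data, with no established mechanism. My own three arms will show whether it matters in this cell.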